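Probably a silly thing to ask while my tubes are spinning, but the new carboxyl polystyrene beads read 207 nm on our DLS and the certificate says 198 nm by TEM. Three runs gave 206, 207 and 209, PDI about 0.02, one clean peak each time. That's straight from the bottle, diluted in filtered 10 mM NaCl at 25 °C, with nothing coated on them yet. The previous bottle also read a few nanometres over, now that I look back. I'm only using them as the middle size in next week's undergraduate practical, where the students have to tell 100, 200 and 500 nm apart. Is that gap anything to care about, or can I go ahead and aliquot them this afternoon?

Go ahead and aliquot them. DLS normally reads a little above TEM because it measures the hydrodynamic diameter and weights larger particles more heavily, whereas TEM measures dry beads. A 9 nm gap with tight repeats and a PDI of 0.02 is what a healthy bottle looks like, and the students will easily tell the three sizes apart in separate cuvettes.

Mix by gentle inversion, keep the aliquots at 4 °C without freezing, and make the salt dilutions on the day.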